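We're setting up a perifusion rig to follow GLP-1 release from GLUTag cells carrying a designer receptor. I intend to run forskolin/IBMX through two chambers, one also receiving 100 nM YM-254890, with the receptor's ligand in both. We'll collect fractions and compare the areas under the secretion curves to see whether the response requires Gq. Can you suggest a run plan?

Use 300 nM PMA as the background, and add ligand-free chambers with and without YM. Even at your dose, YM cuts forskolin/IBMX-evoked release from GLUTag cells without the added receptor, so a smaller area could be misread as Gq dependence. PMA's response is spared, but confirm that under flow. Also confirm a clear ligand effect, because PMA can blunt it. Divide each ligand area by its matching ligand-free area. PMA might mask Gq signalling through protein kinase C, so report an unchanged effect as not requiring Gq on this background, and a diminished one as supporting Gq involvement.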